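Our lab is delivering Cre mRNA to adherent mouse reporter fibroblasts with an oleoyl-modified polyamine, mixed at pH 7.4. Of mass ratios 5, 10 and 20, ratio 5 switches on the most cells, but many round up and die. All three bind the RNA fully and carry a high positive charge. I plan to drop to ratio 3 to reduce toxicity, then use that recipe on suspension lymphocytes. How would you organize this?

Hold off on lowering the ratio, because that could make matters worse. Your cells already tolerate four times as much polymer at ratio 20. Amphiphilic carriers can aggregate at low ratios even when fully loaded and above +40 mV, and settling probably increases the dose reaching the fibroblasts. Settling speed scales with diameter squared, so at equal density, tripling the diameter makes particles sink nine times faster.

First, measure diameter at all three ratios after your normal incubation, preferably in medium too. If ratio 5 is micron-sized, prepare it at pH 7.4 and pH 5.4 with identical polymer and RNA doses. Compare size, viability and recombination, including buffer-only and polymer-only wells. Shrinkage accompanied by better survival points to aggregation. This check matters because the evidence comes from a different carrier, though pH may also alter more than size.

Then choose by recombination among dispersed, well-tolerated preparations, trying ratio 10 before adopting acidic mixing, which can cost activity. Optimize the lymphocytes separately, since any advantage from settling may disappear in suspension.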